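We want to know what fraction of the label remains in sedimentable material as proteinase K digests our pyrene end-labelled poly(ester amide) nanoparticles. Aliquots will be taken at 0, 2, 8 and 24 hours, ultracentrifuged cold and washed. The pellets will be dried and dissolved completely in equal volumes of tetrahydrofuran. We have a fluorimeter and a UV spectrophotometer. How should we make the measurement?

Using a dye to track its carrier's breakdown can mislead when the dye's surroundings change along the way. With these particles in water, pyrene's I_III/I_I starts near 0.61, rises during degradation and can partly reverse, possibly as fragments aggregate. That ratio can't be converted into an amount.

Such behaviour needs the label to occupy different environments in different samples. Your pellets will all be fully dissolved in one solvent, with no particles or aggregates left at the time of reading, so ordinary quantitation applies.

Measure absorbance at the pyrene maximum near 343 nm against a solvent blank. Make standards from the labelled polymer in tetrahydrofuran, keep the readings within their linear range, and divide each result by the time-zero value. That gives the fraction of label still sedimentable.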